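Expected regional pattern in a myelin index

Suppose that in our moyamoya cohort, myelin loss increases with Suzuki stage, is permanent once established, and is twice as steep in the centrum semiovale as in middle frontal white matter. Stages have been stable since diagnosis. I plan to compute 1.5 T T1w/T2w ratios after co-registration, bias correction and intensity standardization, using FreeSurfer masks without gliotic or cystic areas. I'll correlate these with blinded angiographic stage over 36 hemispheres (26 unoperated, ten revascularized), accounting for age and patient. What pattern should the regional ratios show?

Less myelin generally lowers T1-weighted signal and raises T2-weighted signal, so I expect the ratio to fall as stage rises. If I imagine getting a flat or misleading result despite good registration, clean masks and blinded staging, I have to ask what those checks missed.

My first suspect is the intensity processing. Scaling each scan to its own white matter could erase a widespread loss, and aggressive bias correction could flatten a broad regional difference, while leaving excellent-looking images. But that requires the correction to absorb most of the disease effect. Nothing here says white matter is the reference, and a global scale factor would largely preserve the contrast between regions. I would use reference tissues outside the white matter and take only the masks from FreeSurfer, leaving aside its normalized intensities. With those ordinary choices, modest attenuation is more likely than a lost pattern.

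Next I wonder about the ten revascularized hemispheres, because adjusting for age and patient would not reveal a surgical effect. To distort the relationship, surgery would have to restore myelin, change the stage assigned, or substantially shift the signal in another way. The first two are excluded here, since loss is permanent and stages have been stable. Improved perfusion could alter tissue water or blood volume, but blood occupies only a few percent of white matter, and gliotic and cystic areas are excluded. I would expect a small shift, and repeating the fit in the 26 unoperated hemispheres is an adequate check.

I therefore expect T1w/T2w to decrease with Suzuki stage in both regions, with a steeper decline and probably a stronger negative correlation in the centrum semiovale. Pooling the hemispheres is reasonable. The slope may be roughly twice the middle frontal one, though the index is not strictly proportional to myelin, and the correlation coefficient need not double. The weaker frontal trend may miss significance in this sample.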